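A missing signal may mean that a sample's other contents have masked the target. When peptides from immune cells are desalted for mass spectrometry, polymers and detergents can come through too. These probably suppress ionisation, leaving peptides unidentified although they are present. Absence from the results then says little about absence from the tube.

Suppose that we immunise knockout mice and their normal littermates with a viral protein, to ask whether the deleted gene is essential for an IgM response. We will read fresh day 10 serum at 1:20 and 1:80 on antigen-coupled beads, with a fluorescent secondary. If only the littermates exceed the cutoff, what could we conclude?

This inference also rests on seeing nothing in a mixture that could be silencing the readout.

- The overlooked peptides correspond to scarce IgM.
- The detergents correspond to active serum complement.
- Ionisation corresponds to detection by the secondary.

Complement can lower readings two- to tenfold, so a merely reduced response could look abolished while the littermates stay positive. Testing at 1:80 doesn't settle it, since dilution can rescue abundant IgG but miss scarce IgM.

Published experience is mixed, so check by running untreated aliquots beside ones heated at 56°C for 30 minutes. Read at 1:20, with separate cutoffs from about 25 negatives given each treatment. If knockouts turn positive, they can respond. If they remain negative, report IgM as not detected under these conditions.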